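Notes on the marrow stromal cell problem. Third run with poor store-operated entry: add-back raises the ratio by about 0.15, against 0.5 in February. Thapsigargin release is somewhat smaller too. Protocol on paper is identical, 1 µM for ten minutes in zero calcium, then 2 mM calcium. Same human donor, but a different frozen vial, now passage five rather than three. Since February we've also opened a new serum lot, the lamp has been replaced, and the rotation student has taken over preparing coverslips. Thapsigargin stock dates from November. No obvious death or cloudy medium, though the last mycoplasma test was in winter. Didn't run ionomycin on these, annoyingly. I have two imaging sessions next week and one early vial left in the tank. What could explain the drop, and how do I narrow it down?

My best bet is the cells, through later passage or the different vial, with serum next. Smaller release could also mean incomplete depletion or a compressed ratio range.

1. Passage five cells may be senescing. I'll look for large, flat, slow-growing cells and return to earlier passages if so.
2. The serum may have changed their phenotype. I'll put sister cultures into old and new lots now, if any old remains.
3. The new lamp may have shifted the 340/380 balance, shrinking both responses. That needs realignment and recalibration.
4. Thapsigargin may have deteriorated with repeated thawing, so I'll make fresh stock.
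5. Coverslip density or coating may differ, so I'll plate alongside the student.

I'll test for mycoplasma first. In session one, I'll compare old and fresh thapsigargin on my coverslips and the student's, finishing every run with 5 µM ionomycin in high calcium. A low ceiling, especially with shifted resting ratios against February's raw files, points to optics or loading. A normal ceiling means the drop is real.

Session two is for the serum comparison. If nothing restores entry, I'll thaw the early vial once mycoplasma is excluded, bank some at first expansion, and compare it directly with the current cells. If both are poor, I'll screen serum lots and try another donor.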